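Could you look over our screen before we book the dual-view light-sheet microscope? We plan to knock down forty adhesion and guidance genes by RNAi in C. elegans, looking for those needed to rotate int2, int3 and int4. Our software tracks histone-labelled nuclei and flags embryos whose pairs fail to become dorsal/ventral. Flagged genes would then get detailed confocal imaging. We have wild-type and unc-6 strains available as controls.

Put membrane imaging into the first pass. Nuclei can settle dorsally and ventrally while their cells remain left and right, so even perfect tracking can make near-total failure look minor. Following up hits cannot recover genes you have already discarded. The error rate for your knockdowns is unknown, though you can check it by scoring both ways in the same embryos.

1. Build a strain with an intestinal membrane reporter and a general membrane reporter in a second colour.
2. Start recording before rotation begins, near 340 minutes, and take stacks about every eight minutes. Score at roughly 395–440 minutes, before movement interferes. Rotation is slow, so verify this window in wild type on your instrument.
3. Reslice across each ring. Find your place using four-cell int1 and germ-cell-associated int5, both of which turn little.
4. Check that int2 has closed into a two-cell ring. Log three or four cells separately as failed intercalation. A normal count does not establish rotation.
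5. Set the midline from the ventral neurons and the hypodermis between the dorsal muscle quadrants.
6. Find both boundaries between the paired cells. Score rotation when both have moved the same way, centring one cell dorsally and one ventrally. Boundaries near the midlines mean failure, wherever the nuclei are. One displaced edge or dorsal interdigitation does not qualify.
7. Trace the original right cell and record direction. Normally it advances beneath the left dorsal muscles while its partner crosses the ventral neurons, which is clockwise from the anterior.
8. Compare each ring with stage-matched wild type, expecting some incomplete controls. In unc-6, int3 and int4 should almost always fail, while int2 turns about a third of the time, usually backwards. If that control looks mild, fix the scoring before screening.

A kinked anterior lumen near hatching supports a hit. Do not extend these criteria to the posterior rings, which turn later and, at least for int7, counterclockwise.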